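Does an enzyme make only what you added it to make? When transfer RNA is digested for mass spectrometry, certain modified uridines emerge partly as a heavier product, probably formed during cleavage, and are undercounted. In general, a successful reaction can still yield unplanned forms.

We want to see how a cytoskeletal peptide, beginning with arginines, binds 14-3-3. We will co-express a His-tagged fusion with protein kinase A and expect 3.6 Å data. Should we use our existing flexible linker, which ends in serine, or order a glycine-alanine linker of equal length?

One option exposes an extra reactive group to a catalyst, and such groups can give products that confuse identification.

- The digestion enzymes correspond to the kinase.
- The susceptible uridines correspond to the linker serine.
- The heavier product corresponds to phosphorylated linker, which could be mistaken for bound peptide.

Unlike the uridines, our susceptible group is dispensable, so choose glycine-alanine. The evidence is thin, but the kinase can apparently phosphorylate a serine preceding arginines, and that segment can occupy 14-3-3 backwards. Removing linker serines and threonines should prevent this. Place the intended serine about ten positions beyond the conserved C-terminal tryptophan. For any data from the old linker, count residues from that tryptophan along the density and test both chain directions before naming the phosphoserine.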